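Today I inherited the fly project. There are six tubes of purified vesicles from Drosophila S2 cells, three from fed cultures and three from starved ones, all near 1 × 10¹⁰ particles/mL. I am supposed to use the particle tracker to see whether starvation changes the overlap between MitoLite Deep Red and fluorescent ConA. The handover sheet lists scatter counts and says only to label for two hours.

I need to give MitoLite time alone with the vesicles before any ConA goes in. Separate targets make a joint addition tempting, but ConA can then nearly wipe out the MitoLite count, and I would mistake that for little overlap.

After titrating each dye below saturation with particle-free blanks, I will add 1 µL of MitoLite to 10 µL of sample. It gets an hour in a dark drawer at room temperature, then 1 µL of ConA, unwashed, for the second hour. I will top up to 1 mL with PBS for reading.

That first hour is a guess, and I cannot assume this transfers to fly vesicles. One preparation therefore gets split first into no dye, each dye alone, both together and both in order, with amounts and exposures matched. My test for each channel is its fluorescent-to-scatter ratio with two dyes divided by that ratio with one. A shortfall beyond replicate noise means trying less ConA or a longer wait. Only then will I compare fed and starved, quoting overlap against each color's total.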